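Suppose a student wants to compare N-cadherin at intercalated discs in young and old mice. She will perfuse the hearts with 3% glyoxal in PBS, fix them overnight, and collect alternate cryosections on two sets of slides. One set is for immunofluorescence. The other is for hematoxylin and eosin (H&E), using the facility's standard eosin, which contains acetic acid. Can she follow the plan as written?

**Question 1. When does acetic acid threaten this kind of measurement?**

It does so when it is part of the overnight fixative. For mouse heart, supplementing 3% glyoxal with 0.8% acetic acid produces a severalfold drop in N-cadherin signal-to-noise, with one antibody and possibly others. The stain then performs about as well as it does after a night in paraformaldehyde. Targets such as SERCA2 and phospholamban lose only around a fifth. The usual way to run into this is to borrow a glyoxal recipe meant for brain or cultured cells.

**Question 2. Does the acid in her plan create that problem?**

No, it does not. Her fixative contains only glyoxal and PBS, which is the right starting point for heart. The acid is in the eosin, and the eosin touches only the H&E slides, after the tissue has been fixed and cut. The sections used for N-cadherin never meet it. Acid is a normal ingredient that helps eosin stain, so removing it could weaken her H&E while doing nothing for her fluorescence.

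**Question 3. How should she carry out the work?**

She makes 100 mL of fixative from 7.5 mL of 40% glyoxal stock and 92.5 mL of PBS. She perfuses each heart and leaves it in that solution at 4 °C until the next day. She can then give it an overnight soak in 15% sucrose, followed by another in 30%, before freezing it and cutting the alternate sections.

For the fluorescence set, an hour in PBS with 0.5% Triton X-100 and 0.2% Tween-20 is a suitable permeabilization. She blocks, applies the N-cadherin antibody and its secondary, and records disc signal against adjacent background, holding the microscope settings constant across ages.

The second set goes through the facility's ordinary H&E run. She should proceed as planned and leave the eosin recipe unchanged.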